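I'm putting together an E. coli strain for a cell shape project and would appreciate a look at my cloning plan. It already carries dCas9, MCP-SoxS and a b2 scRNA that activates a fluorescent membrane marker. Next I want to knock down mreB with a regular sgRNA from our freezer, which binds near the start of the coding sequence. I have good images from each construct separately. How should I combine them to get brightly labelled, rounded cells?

Take only the spacer from your freezer construct and clone it into the b2 scRNA backbone, MS2 hairpin included. The regular sgRNA would probably claim most of the dCas9, leaving your marker faint for reasons unrelated to mreB. With matching backbones, the guides compete more evenly, and SoxS recruited inside the coding region shouldn't stop the knockdown.

Published experience is mixed, so verify this before imaging in earnest. Confirm that mreB transcript falls, and that inducing a non-targeting b2 guide preserves marker brightness. If the marker fades, lower the second guide's expression and recheck the knockdown.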